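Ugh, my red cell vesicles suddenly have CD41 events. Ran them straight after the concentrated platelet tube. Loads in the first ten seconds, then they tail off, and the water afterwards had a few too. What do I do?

That's almost certainly carryover from the platelet tube, given the early burst and the events in the water.

Backflush or prime, run cleaning solution for five minutes, then fresh water for five to ten. Once filtered buffer is back to baseline in the CD41 gate, rerun a freshly stained aliquot, since the probe may have contaminated the original tube.

If CD41 events persist at a steady rate, run antibody alone in buffer. Events there suggest aggregates, so spin the antibody. If that's clean, suspect platelet material in the prep, and wash the red cells more thoroughly next time, removing the buffy coat.

In future, run platelets last and diluted, with a buffer blank between samples.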